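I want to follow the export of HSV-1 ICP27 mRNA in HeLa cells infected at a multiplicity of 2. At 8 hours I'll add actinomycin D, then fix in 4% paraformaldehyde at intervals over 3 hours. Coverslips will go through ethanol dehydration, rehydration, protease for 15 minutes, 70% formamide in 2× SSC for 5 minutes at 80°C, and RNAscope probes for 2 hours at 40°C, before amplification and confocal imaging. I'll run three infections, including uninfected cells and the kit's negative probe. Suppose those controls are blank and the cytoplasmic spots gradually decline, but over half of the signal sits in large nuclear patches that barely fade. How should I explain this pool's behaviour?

The interpretation depends on whether the probes see only RNA. RNAscope normally achieves this because the corresponding DNA is double-stranded, inaccessible and present in few copies. Here, 70% formamide at 80°C is a DNA-denaturing treatment, sufficient even for GC-rich HSV-1. By 8 hours, infected nuclei contain roughly thousands of viral genomes concentrated in replication compartments, each carrying the ICP27 sequence.

Those genomes would appear as large nuclear patches and persist in actinomycin D, while genuine cytoplasmic mRNA declined. Their abundance could readily account for over half of the signal. Uninfected cells lack viral DNA and the negative probe does not recognise it, so neither blank control excludes this.

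Some transcripts could be retained in the nucleus, and actinomycin D can itself disturb export. However, retention need not be invoked when the protocol exposes such an abundant, stable target.

The patches are most likely viral DNA in replication compartments and should not be reported as a stable, unexported mRNA pool. The time course should be repeated without the denaturation step. Parallel coverslips should show that the patches resist RNase, disappear with DNase and are detected by a sense-orientation probe. Only the RNase-sensitive signal should be used to assess export, remembering that the cytoplasmic decline reflects decay offset by any continuing export.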